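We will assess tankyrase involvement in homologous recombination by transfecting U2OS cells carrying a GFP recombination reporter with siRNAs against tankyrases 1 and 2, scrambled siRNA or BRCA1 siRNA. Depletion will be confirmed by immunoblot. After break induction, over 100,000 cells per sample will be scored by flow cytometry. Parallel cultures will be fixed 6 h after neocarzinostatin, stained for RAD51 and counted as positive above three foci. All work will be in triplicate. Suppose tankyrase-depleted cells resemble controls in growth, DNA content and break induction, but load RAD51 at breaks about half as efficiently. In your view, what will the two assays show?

Let's follow a reporter break first. Once cut, it can be rejoined accurately and cut again, sealed with a mutation, repaired by annealing with a deletion, or resected and loaded with RAD51 for gene conversion. In a standard reporter, only gene conversion restores GFP. Equal break induction and DNA content mean that similar numbers of breaks enter this competition in S and G2, and equal growth argues against selective loss or dilution of green cells.

Could slower loading simply catch up during the days before cytometry? That would require nearly every affected break to wait for RAD51. Competing pathways remove breaks permanently, usually leaving GFP-negative products, so catch-up should soften the deficit without erasing it.

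After neocarzinostatin, many breaks are rapidly end-joined and never acquire RAD51. The resected remainder must gather enough protein to show above the diffuse nuclear pool at 6 h, and your cutoff then turns focus number into a yes or no. This is where information is most easily lost. A cell falling from thirty foci to fifteen stays positive, whereas one falling from six to three does not. To hide the defect completely, nearly all responding cells would need to remain above the threshold. That is possible after heavy damage, but ordinary populations span a wide range, and weaker loading also pushes dim foci below detection. Recording foci per nucleus from the same images would reveal any compression.

I expect both assays to show impaired homologous recombination, with fewer GFP-positive cells and fewer RAD51-positive cells than with scrambled siRNA. As a rough estimate, the reporter will fall to between half and three-quarters of control. The RAD51-positive fraction should also fall, though possibly by less than half, and BRCA1 depletion will probably produce the larger defect in both assays.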